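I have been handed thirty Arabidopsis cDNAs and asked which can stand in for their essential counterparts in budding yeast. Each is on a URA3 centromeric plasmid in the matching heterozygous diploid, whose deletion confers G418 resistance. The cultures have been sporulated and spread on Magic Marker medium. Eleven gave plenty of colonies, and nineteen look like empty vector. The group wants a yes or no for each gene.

I cannot write "no" beside those nineteen yet. Haploid-selection plating can miss roughly a third of real complementation. Background colonies may hide partial rescue, and even yeast's own gene sometimes looks negative. A good native control would not settle the matter, since it proves only that strong rescue is visible. Most of this job will therefore be tetrad dissection.

First I will check that each construct was plated beside empty vector and the native gene. I can accept a clear excess of colonies once I confirm plasmid dependence.

Then I will dissect all nineteen, plus any doubtful positives, with both controls. The ordinary heterozygous strains will do. The spores go on nonselective medium so that I can score all four, and I will give slow colonies about a week.

Empty vector should leave at most two survivors per tetrad. Rescue gives some tetrads with three or four. Three is enough, because the plasmid does not reach every spore. I will replica-plate onto G418, 5-FOA, and medium lacking uracil, and count even a tiny colony as rescued if it resists G418, grows without uracil, and fails on 5-FOA.

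When can I stop? I will start with twenty tetrads and continue until I have about fifteen plasmid-bearing wild-type spores, which implies that a similar number of deletion spores received the plasmid.

Recurring rescued spores mean "complements", with "partial" added if they are consistently smaller than those rescued by the native gene. "Does not complement" requires none after adequate dissection, with a working native control. If that control fails in tetrads, or empty-vector deletion spores survive, the gene stays unresolved. Even a sound negative could reflect expression, localization, or codon usage.

The one-third figure rests on thin evidence, results differ between labs, and plant genes may behave differently. I will report plating and dissection in separate columns to see our own miss rate.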